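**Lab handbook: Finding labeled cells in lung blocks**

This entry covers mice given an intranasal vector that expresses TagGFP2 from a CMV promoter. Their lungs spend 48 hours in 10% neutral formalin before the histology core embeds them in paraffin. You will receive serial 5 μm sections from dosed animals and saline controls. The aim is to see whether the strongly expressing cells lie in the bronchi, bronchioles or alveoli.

Image the reporter's own fluorescence before doing any antigen retrieval. Abundant TagGFP2, like mScarlet, can stay visible after this processing, but retrieval heat may destroy what remains. Looking takes about an hour, whereas immunostaining takes two days.

1. Reserve adjacent sections for antibodies. Carry a saline control through every step to reveal tissue background.
2. Warm the slides at about 60°C only until the wax melts, which limits heat exposure.
3. Use two 3-minute xylene changes to clear any remaining wax.
4. Pass through 95% ethanol, 75% ethanol and distilled water, about 3 minutes each, to ready the tissue for aqueous mounting.
5. Mount in aqueous antifade with DAPI. Omit retrieval, blocking and antibodies, since the protein supplies the signal.
6. Locate the airways by DAPI on the widefield microscope, then image promptly with FITC filters to limit fading.
7. Expose the brightest cells just below saturation. Keep those settings for the control so that the comparison is fair.
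8. Accept signal that follows cell outlines and clearly exceeds matching control structures. Check the red channel too, because objects bright in both colors are probably autofluorescent.
9. Immunostain a reserved section if signal is absent or doubtful, or if dim cells must be counted. A dark unstained section cannot rule out expression.

The evidence is qualitative and covers two strongly driven reporters in lung. Other labs report mixed results, and even well-expressed histone-tagged eGFP or zsGreen can go dark in paraffin. Check our processing with a known positive block by comparing a direct image with its immunostained neighbor. Similar distributions support direct imaging, while many extra stained cells mean that it undercounts.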